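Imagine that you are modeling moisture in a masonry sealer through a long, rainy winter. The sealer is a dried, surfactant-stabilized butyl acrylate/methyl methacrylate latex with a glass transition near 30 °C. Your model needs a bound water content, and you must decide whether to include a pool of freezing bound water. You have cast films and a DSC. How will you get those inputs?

Start by putting weighed film under water for about a week, because it absorbs over days. If you just wet it in the pan and scan, your model inherits a bound water value as much as half below the soaked one. You would also wrongly drop the freezing bound pool, since its peak would be absent.

After soaking, reweigh for total water and cool to −60 °C. Now you'll see that peak, near −45 °C. Take free water away from the total, and feed that bound water figure into your model with its soak time attached.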